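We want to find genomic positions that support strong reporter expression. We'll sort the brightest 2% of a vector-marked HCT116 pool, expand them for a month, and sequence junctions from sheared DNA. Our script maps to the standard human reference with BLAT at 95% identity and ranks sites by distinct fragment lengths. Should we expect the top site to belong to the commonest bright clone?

Often it will, but your ranking includes only the candidates that pass a preset score. Wherever a score substitutes for a direct test, some good candidates fail for an irrelevant reason. Plant researchers meet this when they discard root DNA for poor ultraviolet purity readings, although the contaminants responsible needn't stop a PCR.

Your purity reading is percent identity. Reads from one integration cover the same stretch of genome, so they tend to pass or fail as a block. If your commonest clone fails, the runner-up takes first place with an inflated share, and you never examine the position you were looking for.

A 95% cutoff really can remove a dominant site without warning, probably because the line differs locally from the reference. You can't tell beforehand which clone will suffer. Align with BWA-MEM and drop the identity requirement. Keep reads with the first three genomic bases exact and at least 60 aligned, accepting those in repeats only at high mapping quality. Try these settings on single-cell clones of measured copy number, where two copies should give two sites near half each. Finally, rank by unique molecular identifiers, or by raw reads if your linker has none, since fragment lengths saturate and understate the leaders even after correction.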